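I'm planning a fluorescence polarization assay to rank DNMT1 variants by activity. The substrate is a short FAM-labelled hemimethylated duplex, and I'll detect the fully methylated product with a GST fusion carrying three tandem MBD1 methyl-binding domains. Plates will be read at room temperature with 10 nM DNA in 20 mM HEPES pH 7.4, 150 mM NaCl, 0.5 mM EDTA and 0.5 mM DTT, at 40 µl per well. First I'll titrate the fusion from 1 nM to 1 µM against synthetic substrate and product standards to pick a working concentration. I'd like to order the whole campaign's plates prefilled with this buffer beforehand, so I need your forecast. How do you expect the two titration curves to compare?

The substrate already carries a methyl group on one strand, and the product differs only by the second methyl at each site. The assay therefore needs the fusion to distinguish half methylation from full methylation. The familiar selectivity of methyl-binding reagents mostly concerns fully methylated versus unmethylated DNA, which is an easier distinction.

A single MBD1 domain should prefer the symmetric site, but a hemimethylated site retains part of the recognition surface and all the backbone contacts. Three linked domains, probably six once GST dimerizes, can turn those weaker contacts into stable binding. A short duplex offers few methylated sites, so the additional domains may mostly contribute affinity for DNA in general. Polarization will report either duplex as bound once this large protein attaches.

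In a pull-down, washing removes weak complexes, and in a nucleus, other DNA absorbs nonspecific binding. These wells have neither washing nor competitor DNA. The 150 mM NaCl will screen some electrostatic attraction, but I doubt it is enough for a multivalent, basic protein at up to a hundredfold excess. Moreover, if both affinities approach or fall below the 10 nM probe concentration, both curves will largely follow stoichiometry and conceal any intrinsic preference.

The other conditions worry me less. The methyl-binding domain needs no metal, so EDTA should be harmless, and the pH, DTT and temperature are reasonable. FAM mobility could reduce the amplitude, but the mass change should still be visible. Adsorption could shift the lowest titration points, though it would affect both standards.

I expect both curves to rise over a similar concentration range to similar plateaus, with the product only slightly to the left and too little separation for reliably ranking variants, though results on MBD1's selectivity at this salt concentration differ between labs. I am moderately confident of that, and much less sure of the absolute midpoints. I would hold the prefilled order and run the two standards on one hand-filled plate, in this buffer with graded amounts of unlabelled poly(dA-dT) competitor, including none, then order the formulation that gives a usable window.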